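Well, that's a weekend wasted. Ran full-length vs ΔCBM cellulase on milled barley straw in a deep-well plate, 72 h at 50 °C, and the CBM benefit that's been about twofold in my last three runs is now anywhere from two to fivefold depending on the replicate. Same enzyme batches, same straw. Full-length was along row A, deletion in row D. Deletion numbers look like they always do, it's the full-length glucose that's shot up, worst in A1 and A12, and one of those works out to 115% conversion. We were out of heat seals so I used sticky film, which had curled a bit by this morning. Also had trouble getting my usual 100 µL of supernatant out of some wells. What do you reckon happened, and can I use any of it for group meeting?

Almost certainly evaporation under the lifted film. Row A is an edge, corners dry fastest, and row D is mostly sheltered, so the full-length glucose got concentrated. That explains the missing supernatant and the impossible 115% too.

I wouldn't quote a fold benefit from this plate, even from the better wells, because enzyme and position are confounded. Show the three earlier runs at group meeting, and mention this one as a seal failure with deletion values in the usual range.

If you still have the plate, compare what's left in A1, A12 and the middle of rows A and D, allowing for what you removed. The emptiest wells should have the highest glucose, though wet straw makes the volumes too rough for a proper correction.

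For the repeat:

- Use a heat seal, or a clamped silicone mat in a humidified box. Screw-cap tubes with O-rings work if neither is available.
- Fill the perimeter with water and intersperse both enzymes across the inner wells.
- Include a few wells of known glucose without straw or enzyme, to reveal any concentration.
- Weigh the sealed plate before and after, and investigate losses above about 2% of the liquid.

Cool and spin the plate before unsealing to recover the condensate.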